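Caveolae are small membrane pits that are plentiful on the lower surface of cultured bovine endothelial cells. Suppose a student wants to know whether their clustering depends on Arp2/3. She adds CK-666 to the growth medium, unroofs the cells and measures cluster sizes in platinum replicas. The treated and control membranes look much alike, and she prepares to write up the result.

Her result is inconclusive, because plentiful branched actin survives CK-666 in 2–10% serum. She should culture the cells in 0.1% serum for about 18 hours, then apply 200 µM drug for 4 hours, still in 0.1%. Starvation can itself alter membrane structures, so the proper comparison is an equally starved DMSO group. The evidence for this regimen is qualitative and comes from clathrin work, so she must score branched networks near caveolae in her own replicas. Unchanged clustering becomes informative only when controls retain those networks and treated membranes largely lack them.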